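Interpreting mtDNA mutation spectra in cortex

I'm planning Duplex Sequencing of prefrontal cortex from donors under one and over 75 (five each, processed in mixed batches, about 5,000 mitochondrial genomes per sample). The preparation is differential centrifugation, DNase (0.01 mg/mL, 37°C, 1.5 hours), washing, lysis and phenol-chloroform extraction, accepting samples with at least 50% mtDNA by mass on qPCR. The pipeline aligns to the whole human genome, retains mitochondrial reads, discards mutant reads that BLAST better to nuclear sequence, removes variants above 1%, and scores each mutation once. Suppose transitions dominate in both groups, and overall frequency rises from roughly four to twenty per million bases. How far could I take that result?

Nuclear copies of mitochondrial sequence could mimic rare mutations, but 50% mtDNA by mass means roughly 200,000 mitochondrial genomes per haploid nuclear genome. Your 5,000 therefore come with only about 0.03 nuclear genome equivalents, and alignment and BLAST filtering remove most of that small contribution. It could not plausibly explain the rise. Duplex consensus suppresses damage and polymerase artefacts, while mixed batches protect the comparison.

Provided the donors agree reasonably within groups, you can conclude that low-frequency mtDNA point mutations are about fivefold more frequent in aged prefrontal cortex. Transition dominance at both ages favours replication errors or base deamination over 8-oxoguanine-driven transversions as their main source.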